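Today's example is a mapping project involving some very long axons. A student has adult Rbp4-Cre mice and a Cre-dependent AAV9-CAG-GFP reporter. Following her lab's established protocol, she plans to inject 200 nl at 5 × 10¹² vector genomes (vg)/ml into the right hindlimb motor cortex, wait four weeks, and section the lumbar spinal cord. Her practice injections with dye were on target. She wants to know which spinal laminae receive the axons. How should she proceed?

She should proceed as planned. Some of you will hesitate over that dose, so recall when it becomes a worry. AAV injected into the mouse ventrolateral medulla has been reported to cause sudden toxicity two to three weeks later, before tracing is complete. The cause is unknown, although that region supports breathing, swallowing and blood pressure. There, we would dilute this reporter to about 1–2 × 10¹² vg/ml and place 50 nl at each of three sites.

But her pipette is going into motor cortex, far from the medulla, and she has an established protocol for that target. The medullary observation gives her no reason to change it. Diluting could simply leave her with fewer labeled axons to map.

Let us go through the work. First, she records the dose, which is titer in vg/ml times volume in nanoliters times 10⁻⁶. That comes to 1 × 10⁹ vg.

Second, with the mouse anesthetized and given analgesia, she levels the skull, makes a small opening and lowers the pipette to layer 5. She delivers the 200 nl slowly and waits five minutes before withdrawing, to limit backflow. She treats a Cre-negative littermate identically to reveal any expression that does not depend on Cre.

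Third, she provides normal postoperative care and routine health checks while the reporter fills the axons.

Fourth, at four weeks, she perfuses, collects the brain and cord, cuts sections and immunostains for GFP so that fine branches show clearly.

Finally, she confirms that the labeled cell bodies lie in layer 5 of the intended area and that the control is essentially blank. She then maps the fibers against the laminae, expecting most on the left because the tract crosses. Her usual protocol answers her question.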